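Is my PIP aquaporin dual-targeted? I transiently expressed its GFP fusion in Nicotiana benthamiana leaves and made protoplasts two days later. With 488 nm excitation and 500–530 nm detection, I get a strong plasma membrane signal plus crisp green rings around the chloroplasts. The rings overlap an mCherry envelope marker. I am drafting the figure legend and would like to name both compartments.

Hold off on naming the envelope. Despite chlorophyll's far-red peak, chloroplasts can autofluoresce as green rings at those settings, and such rings would overlap your marker too. Use fluorescence lifetime imaging in the green channel, taking your plasma membrane as the GFP reference (typically 2–3 ns) and the chloroplast interior as background (usually shorter). Treat rings lacking GFP's lifetime as autofluorescence. You can also use spectral unmixing with GFP and unlabeled chloroplast standards. Until one of these demonstrates GFP in the rings, your legend should claim only the plasma membrane.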